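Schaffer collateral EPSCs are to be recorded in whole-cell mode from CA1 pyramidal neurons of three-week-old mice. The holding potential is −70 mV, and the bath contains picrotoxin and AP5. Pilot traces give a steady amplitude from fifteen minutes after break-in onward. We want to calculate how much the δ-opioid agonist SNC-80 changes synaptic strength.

Write the current as I = A × f, where A is the unblocked amplitude and f is the fraction escaping polyamine block. Relieving block, as δ agonists and tianeptine apparently do independently of disinhibition, multiplies I by at most 1/f. Dialysis removes polyamines, pushing f toward one, enlarging the baseline and erasing that headroom, even at −70 mV.

Therefore, include 100 µM spermine in the pipette. Findings vary between laboratories, so interleave spermine-free cells, recording from break-in. The derivation may not cover µ agonists, whose direct action is disputed. Test those with and without GABA-A blockade.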